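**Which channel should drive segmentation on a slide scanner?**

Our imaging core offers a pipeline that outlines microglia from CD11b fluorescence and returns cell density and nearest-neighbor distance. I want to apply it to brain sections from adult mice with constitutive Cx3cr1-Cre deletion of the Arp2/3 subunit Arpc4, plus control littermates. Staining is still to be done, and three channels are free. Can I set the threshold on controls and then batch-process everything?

**Accepted answer**

Change the channel that defines a cell first. In sections from these adult mutants, most cells positive for the microglial marker IBA1 have no detectable CD11b. A CD11b mask would skip them, understating density and exaggerating spacing. Lowering the threshold won't recover cells whose signal is indistinguishable from background.

Use two spare channels for IBA1 and the nuclear marker PU.1. In several fields from each genotype, mark PU.1-positive nuclei within the brain tissue proper and check that IBA1 labels the corresponding cells. This matters because IBA1 can itself disappear, as it does from most microglia in adult constitutive Irf8 knockouts. Should it fail in your material, PU.1-based detection is the first fallback to try, though you would need to compare the software's calls with hand counts.

If you also run flow, gate broadly. These mutants' cells stay CD45-low but split into CD11b-high and CD11b-low populations, in proportions that need not match your images.

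Once IBA1 passes, segment on it, calculate density and spacing from those objects, and record CD11b as a measurement within each cell.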